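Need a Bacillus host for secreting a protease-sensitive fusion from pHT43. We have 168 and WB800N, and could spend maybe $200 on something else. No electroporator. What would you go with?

I'd buy KO7 from the Bacillus Genetic Stock Center, which should fit your budget, though confirm the fee and shipping. It lacks seven extracellular proteases, carries no resistance markers or vector remnants and is naturally transformable.

Strain 168 will probably degrade your fusion. WB800N is workable, but its chromosome carries a pBR322-derived plasmid with bla, the ColE1 origin and a disrupted cat gene. pHT43 can recombine there, giving resistant clones without free plasmid.

1. Prepare the plasmid from recA-positive E. coli such as TG1, because natural transformation needs multimers.
2. Transform about 1 µg by the two-step Spizizen method and select on 5 µg/mL chloramphenicol. Include a no-DNA plate and use 168 as a transformation control.
3. Check four to six clones by lysozyme miniprep and digest, using rescue into E. coli if bands are faint, then freeze the good ones.
4. Induce in 2xYT at OD600 0.7 with 1 mM IPTG at 30 °C. Blot supernatants at 4, 8 and 20 hours, and harvest when intact fusion peaks.

WB800N is the better choice if you must start this week. It also lacks the wall protease WprA, so if the fusion is still clipped in KO7, try WB800N or delete wprA from KO7. In WB800N, confirm free plasmid on a gel beside a host-only prep, since integrants can pass insert PCR and the host alone should give bla or ColE1 bands. If both hosts cut the fusion between its domains, shorten or change the linker.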